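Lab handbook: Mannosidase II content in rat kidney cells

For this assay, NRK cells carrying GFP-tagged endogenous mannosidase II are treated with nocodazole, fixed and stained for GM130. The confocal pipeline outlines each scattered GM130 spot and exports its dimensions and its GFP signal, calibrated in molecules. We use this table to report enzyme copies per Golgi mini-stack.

Divide by the number of stacks estimated from spot lengths.

1. Assign each spot n = max(1, round(length/l)), because nocodazole can leave stacks paired. Start with the endothelial single-stack length, l ≈ 0.6 μm, and calibrate it for NRK cells, allowing for blur.
2. Report Σ molecules / Σ n for each cell. If half the spots are pairs, as appears true in endothelium, the per-spot mean runs 1.5-fold high.
3. Record your paired fraction and check a subset by electron microscopy, since laboratories disagree and rat cells may differ.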